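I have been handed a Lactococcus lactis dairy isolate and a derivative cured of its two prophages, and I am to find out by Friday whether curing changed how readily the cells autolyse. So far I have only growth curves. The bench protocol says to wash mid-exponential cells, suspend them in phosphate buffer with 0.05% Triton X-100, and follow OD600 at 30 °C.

Matching curves from that protocol would settle little, because Triton permeabilizes membranes and could erase a difference that depends on them. Simply omitting it may leave too little lysis at 30 °C. My main comparison should therefore be detergent-free buffer at 37 °C.

I will split three independent cultures per strain four ways: 30 and 37 °C, each with and without Triton. Reading every 15 minutes, I will calculate percentage lysis as 100 × (1 − ODt/OD0) after blank correction, judge each condition's strain gap against culture variation, and repeat on Thursday.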